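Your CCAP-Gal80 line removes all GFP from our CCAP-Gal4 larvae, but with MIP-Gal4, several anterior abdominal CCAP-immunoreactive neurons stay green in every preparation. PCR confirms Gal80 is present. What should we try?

Try Burs-Gal80 or the narrower Pburs-Gal80. Those are probably the CCAP neurons of abdominal neuromeres 1 to 4, which also express MIP and bursicon. Either line suppresses MIP-Gal4 there, while CCAP-Gal80 does so only partly, probably because it makes too little Gal80 for that driver. Confirm at your experimental stage that they're CCAP-positive and GFP-negative, and your targets stay green.

The CCAP/MIP neurons in neuromeres 8 and 9 lack bursicon, so to spare those too, keep CCAP-Gal80 alongside and check the combination.

If GFP persists, examine the same neurons in CCAP-stained CCAP-Gal4, UAS-GFP larvae.

- If they express GFP, use two Gal80 copies, and try rearing at 18 to 22°C to reduce Gal4 activity.
- If they lack GFP, try an independent CCAP-LexA, ideally a knock-in, driving LexAop-Gal80, after checking that it labels them.

Also compare early and late larvae, since fading suggests leftover GFP made before Gal80 came on. Until suppression is complete, assume your effector reaches those neurons too.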